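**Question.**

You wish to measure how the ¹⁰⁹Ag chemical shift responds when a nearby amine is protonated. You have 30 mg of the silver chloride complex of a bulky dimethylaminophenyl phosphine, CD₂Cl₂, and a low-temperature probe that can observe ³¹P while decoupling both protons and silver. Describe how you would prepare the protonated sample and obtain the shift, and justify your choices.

**Model answer.** The measurement relies on a labile bond surviving the addition of a reagent. Such a bond is vulnerable when breaking it releases something insoluble, as the dissolved fragments are continually removed and cannot recombine. Whether the reagent's counterion can stabilise the metal in solution then becomes important.

Silver is detected here through its coupling to phosphorus. A conventional strong acid such as triflic acid destroys that link, giving AgCl and a P–H phosphonium ion even at about −70 °C. HBF₄ is untested but probably behaves likewise. There would be no silver coupling left to interrogate.

The acid should be HCl, because chloroargentate formation appears to be what keeps silver attached. Take reference spectra of 10 mg of complex, cool in dry ice, and add one equivalent of 4 M HCl in dioxane, or 0.25 µL per µmol. Insert the tube cold at −70 °C. It is a particular property of this system that the Ag–P doublet emerges only on warming to between −60 and −50 °C, just below the onset of decomposition, so work there. Step the ¹⁰⁹Ag decoupling frequency and find where the silver splitting is reduced. Expect a move from roughly 650 to 900 ppm, and report it for the probable ammonium/P–AgCl₂⁻ zwitterion, in which silver has also gained a chloride.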